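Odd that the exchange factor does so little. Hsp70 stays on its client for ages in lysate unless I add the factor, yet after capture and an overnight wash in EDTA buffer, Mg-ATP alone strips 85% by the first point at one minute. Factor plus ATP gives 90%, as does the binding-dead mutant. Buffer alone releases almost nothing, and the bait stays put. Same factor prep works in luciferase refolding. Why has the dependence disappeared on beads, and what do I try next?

My best bet is that the overnight EDTA wash removed Mg and let the bound ADP escape. Nucleotide-free Hsp70 still holds its client, but ATP can bind immediately and release it. The factor's job is to remove ADP, so your wash has already done its work.

1. Reload the washed beads with 1 mM ADP, 5 mM MgCl2 and 10 mM phosphate for 30 minutes at room temperature. Phosphate slows ADP release. Pretreat the ADP with hexokinase and glucose, since contaminating ATP will strip client.
2. Rinse quickly in cold Mg/phosphate buffer and immediately add 1 mM Mg-ATP alone, with factor or with the dead mutant. Run beads without reloading alongside.
3. Sample at about 10, 30, 60 and 300 seconds, using spin filters for fast separation. Unassisted exchange can itself be substantial within a minute, so drop to 4 to 10 °C if needed.

If reloading slows basal release and only the active factor speeds it up, you have your answer. For future preps, use brief washes containing Mg-ADP and phosphate, without EDTA.

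If release stays fast, the stability in lysate may reflect repeated rebinding driven by a J protein, or protection by something like Hip, both lost on washing. Try adding back J protein or factor-depleted lysate. To check exchange directly, follow fluorescent ADP release by stopped flow.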